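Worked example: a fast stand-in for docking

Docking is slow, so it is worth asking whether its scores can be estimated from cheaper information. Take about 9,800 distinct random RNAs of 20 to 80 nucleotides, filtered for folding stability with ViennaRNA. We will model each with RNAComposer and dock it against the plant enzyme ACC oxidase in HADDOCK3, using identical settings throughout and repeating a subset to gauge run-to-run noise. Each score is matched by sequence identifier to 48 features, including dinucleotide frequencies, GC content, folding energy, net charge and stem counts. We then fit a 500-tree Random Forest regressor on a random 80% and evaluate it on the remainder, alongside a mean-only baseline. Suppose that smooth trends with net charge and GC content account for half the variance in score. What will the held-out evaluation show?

What does a HADDOCK score respond to? It combines electrostatic, van der Waals and desolvation terms, plus any restraint penalties, so dependence on charge is reasonable. But RNA net charge is essentially length, so I could be predicting a size effect. That limits the interpretation without reducing predictive accuracy.

Could the forest miss a real trend? Trees approximate smooth functions in steps, and irrelevant features can attract noisy splits. With about 7,800 training sequences and two strong predictors among 48, though, I expect only a small loss. Test sequences span the same range, so extrapolation hardly arises, and scores are matched by identifier. Docking noise already belongs to the other half of the variance.

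Could success be spurious? Independently generated random sequences will have few close relatives across the split. If the features carried no information, I would see a held-out R² around zero or slightly below.

I therefore expect the forest to beat the baseline clearly on the roughly 1,960 held-out RNAs, with R² of roughly 0.45 to 0.5 and root-mean-square error about 25 to 30% lower. It could do better if other features add signal. Charge, GC content and their correlates should dominate, giving a coarse predictor of docking score, though no evidence of actual binding.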